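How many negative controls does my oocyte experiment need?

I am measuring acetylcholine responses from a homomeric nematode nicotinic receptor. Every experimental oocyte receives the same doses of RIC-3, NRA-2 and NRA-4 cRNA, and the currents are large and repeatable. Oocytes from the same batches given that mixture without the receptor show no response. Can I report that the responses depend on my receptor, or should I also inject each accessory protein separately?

Best answer: Your present control is enough. Separate injections matter when a pool fails to rescue a silent receptor and you want to discard its members. Helpers can interfere with each other, so one that works alone may be hidden.

You, however, use an identical mixture throughout, and your claim concerns only whether that mixture gives a response without the receptor. You have tested exactly that, and nothing depends on what each helper would do alone. Report the responses as receptor dependent, list the coinjected cRNAs, and keep including the control in every batch.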